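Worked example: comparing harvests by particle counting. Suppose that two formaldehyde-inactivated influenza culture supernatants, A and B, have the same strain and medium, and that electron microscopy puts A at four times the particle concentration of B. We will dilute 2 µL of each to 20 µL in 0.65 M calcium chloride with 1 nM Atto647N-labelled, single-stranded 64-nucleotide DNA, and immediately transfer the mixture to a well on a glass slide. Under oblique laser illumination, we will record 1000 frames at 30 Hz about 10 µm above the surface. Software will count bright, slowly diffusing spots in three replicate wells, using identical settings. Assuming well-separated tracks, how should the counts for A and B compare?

A should give about four times as many counts as B.

Calcium ions bridge the negatively charged DNA to the viral envelope, so each particle quickly gathers many fluorophores and becomes a bright spot. A virion roughly 100 nm across diffuses at a few square micrometres per second, slowly enough to track at 30 Hz. Free DNA carries only its own label and moves some tens of times faster, so it blurs into the background. Labelling does not require infectivity, so inactivated particles still count.

Could so much calcium condense the DNA itself into spots that pass for viruses? Such spots would add equally to both counts and pull the ratio towards one, but they would have to be numerous to matter. Even a background equal to a tenth of B's true count would only lower the ratio to about 3.7. Each false spot would also need many strands to assemble into a stable, roughly virus-sized cluster. Here the strands are short and present at only 1 nM, roughly 20 ng/mL. Divalent calcium is a poor condensing agent for DNA in water, and the mixture is imaged immediately. Aggregation of the DNA alone is therefore unlikely to affect the comparison.

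The rest is proportion. Both harvests are diluted tenfold, which preserves their fourfold difference. They share a strain and medium, so their particles should label similarly, and identical settings sample the same volume for the same time, about 33 seconds. Because tracks are well separated, the software will not lose particles in A by merging neighbours.

If B averages 50 spots per recording, for example, A should average about 200. Individual wells will scatter through counting noise and pipetting, but the ratio of the three-well means should be close to 4:1.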